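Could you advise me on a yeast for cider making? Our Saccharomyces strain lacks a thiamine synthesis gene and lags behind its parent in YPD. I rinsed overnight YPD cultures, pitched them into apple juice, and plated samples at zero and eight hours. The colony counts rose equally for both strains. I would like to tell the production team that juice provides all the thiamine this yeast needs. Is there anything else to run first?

Run down the yeast's stored thiamine before pitching. Reserves acquired in YPD withstand rinsing and could fund eight hours of budding, however poorly the strain grew there. Test a thiamine dilution series in defined medium, and pick a level that lowers final density without killing cells. Propagate both yeasts at that level and at a generous one. Pitch each into plain and thiamine-fortified juice, then count over more generations. If the depleted mutant alone levels off, and fortification prevents this, your juice probably falls short. Sustained growth matching the parent would justify investigating juice as the source.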